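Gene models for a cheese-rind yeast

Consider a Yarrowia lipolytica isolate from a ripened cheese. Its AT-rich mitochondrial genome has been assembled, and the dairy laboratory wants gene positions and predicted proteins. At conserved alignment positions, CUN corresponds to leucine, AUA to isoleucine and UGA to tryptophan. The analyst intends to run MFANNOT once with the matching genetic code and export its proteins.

Predicted proteins arise when MFANNOT locates coding exons and translates them under the selected table. Trouble occurs with table 3, which lets the program start genes at upstream AUA codons. Yeasts using that code therefore need coordinates from table 4 and a separate translation. Here, however, leucine at CUN and isoleucine at AUA show that table 4 is the organism's own code. The analyst should proceed as intended, running `-g 4` and keeping both coordinates and proteins after the usual review of starts and introns.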